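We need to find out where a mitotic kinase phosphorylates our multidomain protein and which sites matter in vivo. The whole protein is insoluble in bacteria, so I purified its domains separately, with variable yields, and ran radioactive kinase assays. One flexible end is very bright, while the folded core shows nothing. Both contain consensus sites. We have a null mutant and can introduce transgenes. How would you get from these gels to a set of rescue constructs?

Keep the core in play until you have tested shorter pieces of it. A bacterial fragment can be completely negative while a piece within it labels efficiently, probably because the longer one misfolds. There is little evidence on how common this is, so check it in your own protein.

1. Mark all predicted sites and their conservation, including those inside the core.
2. Draw boundaries around the site clusters. For each cluster in or beside a folded domain, make a longer fragment of roughly 200 residues and a nested one of about 120. This is the step that matters most. Cut into the domain where needed, preferably in loops, and leave flanking residues around every site.
3. Note the solubility of each construct. A strong, intact band is no proof of folding.
4. Run the assays with any activator your kinase needs, and include kinase-dead, tag-only, and no-substrate reactions.
5. Subtract background and divide each signal by the moles of substrate. Count a region as positive if any fragment covering it labels reproducibly and only with active kinase.
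6. Shorten or shift negative fragments that contain predicted sites. Labeling by a different kinase does not make the negative trustworthy. Set a region aside, provisionally, only after short, soluble versions fail too.
7. Take conserved sites from all positive regions into mutagenesis. The bright end may prove largely dispensable, while a core site may be essential.
8. Confirm each site by alanine substitution or mass spectrometry, and look for its phosphorylation in native protein, since truncation can expose buried residues.
9. Introduce alanine and glutamate versions into your null, alongside wild-type and no-transgene controls. If both fail to rescue, the protein may need phosphorylation cycling, or the substitutions may have damaged its structure.

Short pieces can mislead if your kinase relies on a distant docking site. If you later obtain folded, active full-length protein, you will have less need of them.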